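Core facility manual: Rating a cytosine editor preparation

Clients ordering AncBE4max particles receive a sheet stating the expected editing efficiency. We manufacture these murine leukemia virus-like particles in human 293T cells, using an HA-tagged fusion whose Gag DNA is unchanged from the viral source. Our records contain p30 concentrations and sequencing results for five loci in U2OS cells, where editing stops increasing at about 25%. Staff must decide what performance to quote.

1. Hold off calling the plateau an enzyme limit. Helper forms particles even without editor, and lightly loaded ones could saturate uptake.
2. Build a comparator whose fusion Gag uses human-optimized codons, altering no amino acids, other fusion elements or helper sequence. This is the essential control, because viral Gag coding can restrict supply of an otherwise well-expressed editor.
3. Manufacture both lots together for comparability, transfecting 4,400 ng guide, 3,375 ng helper, 1,125 ng fusion and 400 ng envelope plasmid per 75 cm² flask.
4. Assay HA and p30 by ELISA and divide editor by capsid, which separates loading from yield.
5. Obtain dose curves and pair equal-dose results across all five loci. Benefits differ among sites and have been established in few cell types.
6. Read the assays together. Two increases indicate a supply limit. Static cargo warrants an expression check and a fusion-to-helper titration. Increased cargo with static editing warrants checking guide loading, release, uracil repair and deaminase function.
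7. Quote efficiency with the construct and dose, because it belongs to that formulation.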